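Can the blandest item in a recipe decide the outcome? In yeast culture, citrate-phosphate is added only to hold pH steady. Near neutrality, though, even a moderate dose keeps the cells from starting to grow for a long time, and the reason is unknown.

In the fungus Ilyonectria, concentrated sugar keeps wall-free cells from bursting while they take up DNA. Mannitol allows the transfer, but equally strong sorbitol almost prevents it, again without explanation. Both cases show a bulk ingredient doing more than its assigned job.

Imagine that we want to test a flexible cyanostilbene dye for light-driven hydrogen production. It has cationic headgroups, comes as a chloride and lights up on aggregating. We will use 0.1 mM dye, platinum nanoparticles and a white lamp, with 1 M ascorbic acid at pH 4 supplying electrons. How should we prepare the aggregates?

The bulk ingredient is now ascorbate, and it may be no more interchangeable with other salts than sorbitol is with mannitol. It dissolves cationic distyrylanthracene dyes, probably by replacing their counterions. If it does so here, a promising catalyst will appear dead.

Choose the assembling anion instead of relying on ionic strength. Titrate charge-diffuse iodide, which permits platinum catalysis, into the actual donor mixture, going to 25 mM or beyond. Where fluorescence levels off, confirm particles and compare hydrogen with a vial lacking added iodide. Start with rapidly formed aggregates, since annealing makes distyrylanthracene about ten times less active.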